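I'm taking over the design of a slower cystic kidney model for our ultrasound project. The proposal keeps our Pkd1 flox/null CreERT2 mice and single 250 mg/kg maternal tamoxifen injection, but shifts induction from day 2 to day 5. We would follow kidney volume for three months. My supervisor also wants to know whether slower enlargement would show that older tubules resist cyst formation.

Three days is a big move. I should expect measured deletion to go from 20–30% to below 10%, which may reflect age-dependent Cre activity or access to the locus. Slower enlargement alone therefore can't show resistance.

I'll induce separate litters on days 2 and 5 and collect kidneys at one age, taking about three pups per group across litters, plus uninduced animals. Our null allele could distort copy counts, so I'll breed for Cre-positive flox/+ littermates.

Duplex ddPCR on 100 ng per 25 µL will give me R, the copies within the floxed region divided by those beyond it. Normalizing to wild-type R0, I get percent deletion from 200 × (1 − R/R0).

Excised circles can survive for months and inflate R, so both my expectations and my estimates could understate deletion, not necessarily equally at each age. I want calibrated counts of the recombined junction for both days.

If day 5 falls short, I'll try lowering the day 2 dose to match, then recheck that both give enough deletion. I'll schedule this pilot before reserving the scanner.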